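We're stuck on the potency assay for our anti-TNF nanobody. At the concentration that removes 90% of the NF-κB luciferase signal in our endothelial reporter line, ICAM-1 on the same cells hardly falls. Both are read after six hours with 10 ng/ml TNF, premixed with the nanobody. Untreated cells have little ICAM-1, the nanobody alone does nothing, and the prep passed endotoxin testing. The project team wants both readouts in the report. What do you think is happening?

Most likely ICAM-1 saturates at a much lower TNF concentration than your reporter does. At 10 ng/ml you are well above what endothelial ICAM-1 usually needs, so the small fraction left unneutralized could sustain it while luciferase collapses.

To check, titrate TNF alone from about 1 pg/ml to 10 ng/ml and measure both readouts at six hours. Find the dose that gives 10% of your usual luciferase signal. If ICAM-1 is still near maximum there, you have the explanation. Then titrate the nanobody against roughly the EC80 of TNF for each readout, premixing for 30 to 60 minutes and extending to 100 times your current concentration. Include adalimumab or etanercept as a reference.

If the TNF curves are similar, neutralization may be incomplete early on. A brief pulse can leave stable surface ICAM-1 after a short-lived luciferase has faded, and a longer premix should help. Also check that ICAM-1 detection isn't saturated by lowering the gain or shortening development. If the reference blocks ICAM-1 but excess nanobody cannot, suspect partial neutralization and consider a bivalent format. If neither does, try fresh, low-endotoxin TNF.

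Report a full curve, IC50 and potency relative to the reference for each readout, stating the TNF dose. I would make luciferase the primary assay and ICAM-1 the functional confirmation. Their IC50s need not match.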